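When one fault can fool several tests, their agreement adds little assurance.

A yeast mutant may burst unless osmotically supported, succumb to a wall-targeting drug and signal wall stress constantly. All three suggest a weak cell wall, yet all can come from retained glycerol, which probably raises the pressure inside a reinforced one. Measuring glycerol helps separate the explanations.

Similarly, two antibody stains can both miss a long repeat protein in mouse tissue, possibly because its shape conceals it. Each needs an exposed target. An assay on extracted, unfolded protein avoids that dependence and detects it.

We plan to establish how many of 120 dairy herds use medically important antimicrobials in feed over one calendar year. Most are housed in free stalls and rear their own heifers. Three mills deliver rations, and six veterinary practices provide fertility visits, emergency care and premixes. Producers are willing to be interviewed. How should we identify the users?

With several supply routes, the convenient sources may all be blind to one. Mill invoices and interviews are our two stains, and a veterinarian's premix is the concealed protein: mills never bill for it, and producers may omit it. The pair could agree exactly and still lose half the users, although that fraction rests on few herds. Veterinary records, like the extract, offer another way in. Treat any count as a minimum until these steps are complete.

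1. Obtain prescriptions and sales from all six practices, including handwritten and earlier, still valid prescriptions.
2. Collect mill invoices, and ask producers specifically about outbreak treatments added to feed or milk.
3. Match prescriptions to deliveries or veterinary sales, and deliveries back to prescriptions.
4. Count herds with a purchase or reported use in any source, listing unfilled prescriptions separately.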